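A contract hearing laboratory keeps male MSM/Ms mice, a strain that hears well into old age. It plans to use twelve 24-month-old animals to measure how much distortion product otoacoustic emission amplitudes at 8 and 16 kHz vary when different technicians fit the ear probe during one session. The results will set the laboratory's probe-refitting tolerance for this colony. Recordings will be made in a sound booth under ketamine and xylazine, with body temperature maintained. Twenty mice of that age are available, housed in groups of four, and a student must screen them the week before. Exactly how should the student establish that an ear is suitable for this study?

Your study needs ears whose emissions can move up or down with probe placement and still be measured. The strain's good hearing makes such ears likely at 24 months, but does not guarantee any particular one. A startle or pinna reflex would show only that the mouse hears a loud sound with at least one ear. Brainstem thresholds would add information about neural function that you do not need. The emission itself is the most direct test.

Age and group housing bring a few other possibilities. Wax, middle ear fluid or a bite injury could weaken the response or prevent a seal, and a look with an otoscope will catch the obvious cases. Ketamine and xylazine carry some risk in old mice, but a brief, warmed recording with a week for recovery is reasonable, and it matches the study conditions. Cage membership matters little when technicians are compared within the same ear.

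The probe produces noise and some distortion of its own, so a peak at the expected frequency is not automatically cochlear. The usual coupler check establishes that floor. An emission only just above it would be detectable, yet a poorer fit could push it out of range and distort your variability estimate. A margin of about 15 dB leaves useful room.

It would be a mistake to choose the ears that repeat best on refitting, because that selects on the very quantity you want to measure and would make the tolerance too tight. Taking only the strongest responders could also make the sample less representative.

Have the student examine each ear under the study's anaesthesia and warming, then record emissions in the booth at the study's stimulus levels. Accept an ear with a clear canal, a normal eardrum and emissions at least 15 dB above the noise and coupler distortion floor at both 8 and 16 kHz. Choose twelve mice randomly from those with a passing ear. I am confident this screen is adequate.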